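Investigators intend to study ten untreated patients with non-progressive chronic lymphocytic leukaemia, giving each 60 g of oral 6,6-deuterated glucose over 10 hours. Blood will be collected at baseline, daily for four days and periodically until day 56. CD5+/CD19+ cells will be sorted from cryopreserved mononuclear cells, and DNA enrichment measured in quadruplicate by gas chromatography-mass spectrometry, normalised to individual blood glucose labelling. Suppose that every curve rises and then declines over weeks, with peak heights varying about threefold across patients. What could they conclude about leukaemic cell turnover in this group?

The label is given for only ten hours, and the glucose pool turns over quickly, so each curve follows a cohort of cells that made DNA on a single day. This raises the question of whether the threefold spread could reflect an unrepresentative day or uneven procedure.

For that to happen, the error would have to be comparable to the spread itself. The largest likely source, variation in glucose absorption and dilution, is corrected by normalising to each patient's blood glucose labelling. Quadruplicate measurement limits analytical error, sorting prevents other blood cells from diluting the signal, and repeated sampling means that each peak is supported by neighbouring points. Residual errors of roughly 10–20% could swap the order of similar patients but would not produce a threefold range. Nor is there good reason to expect division across an enormous, unsynchronised clone to swing threefold from day to day in stable, untreated disease. The single pulse is adequate for this comparison.

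The investigators could conclude that the leukaemic population is turning over in all ten patients, despite their clinical stability. Deuterium enters DNA during replication, so the rise shows that newly divided cells are reaching the blood, mainly from proliferation sites in lymphoid tissue. The decline over weeks shows that labelled cells are then lost from the circulating pool, through death or movement into tissues, and replaced by unlabelled ones. Its slope describes recently divided cells and need not equal the loss rate of the whole clone.

The normalised peaks indicate real differences, of about threefold, in the fraction of circulating leukaemic cells that are newly produced, and fitting each curve will give individual production and disappearance rates. Non-progressive disease in this group is thus a dynamic state, with continuing cell birth approximately balanced by loss, at a pace that varies between patients.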